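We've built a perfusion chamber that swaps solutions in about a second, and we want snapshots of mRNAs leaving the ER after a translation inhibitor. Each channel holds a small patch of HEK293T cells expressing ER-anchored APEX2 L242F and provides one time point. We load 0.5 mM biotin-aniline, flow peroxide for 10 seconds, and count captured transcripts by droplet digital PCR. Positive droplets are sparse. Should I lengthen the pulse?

Keep your pulse and raise biotin-aniline to 5 mM, loading for 30 minutes at 37°C before the 1 mM peroxide. Probe concentration is the likely bottleneck. With L242F, a full minute adds little RNA and blurs your timing. Concentrated biotin-aniline alone scarcely harms cells and remains spatially selective, whereas equally concentrated biotin-phenol picks up distant transcripts. Quench and extract each channel promptly. Your chamber's gain is unknown, so run both doses in neighboring channels, calculate captured copies over input copies, and confirm that ER transcript recovery rises without dropping relative to XIST recovery.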